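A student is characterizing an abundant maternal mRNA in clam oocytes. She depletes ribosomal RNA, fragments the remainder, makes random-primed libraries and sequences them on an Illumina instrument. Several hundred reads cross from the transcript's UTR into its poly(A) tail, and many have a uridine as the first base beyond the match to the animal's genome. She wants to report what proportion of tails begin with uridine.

Question 1. What would a hasty verdict of "artifact" get wrong?

It would blame a procedure she never used. Inflated junction uridine is a concern when tails are recovered by 3′ adapter ligation and gene-specific PCR. Such amplicons can show as much uridine as adenosine at the first position, and need confirmation from a different preparation.

Question 2. Which detail decides the matter here?

Her libraries were random-primed from fragmented, ribodepleted RNA. No adapter-anchored, gene-specific amplification selected these tails. She already has the kind of data used to check amplicons, and the genome comparison shows that the uridine is not leftover UTR. She can proceed with ordinary counting.

Question 3. How should she obtain and report the proportion?

After routine quality filtering, she divides the reads with uridine at the first tail position by all reads covering that tail position. She reports both counts and a binomial confidence interval, naming the transcript, stage and library type. The result describes the start of the tail, since fragments need not reach its far end.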